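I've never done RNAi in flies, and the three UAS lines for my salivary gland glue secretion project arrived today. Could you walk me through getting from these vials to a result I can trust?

Start by flipping each line onto fresh food, keeping a backup and quarantining them for two generations while you check for mites. Look up each line's insertion, balancer and predicted off-targets, and whether the hairpins overlap. You want two independent ones per gene.

You'll also need a driver, a glue reporter such as Sgs3-GFP, and a control RNAi from the same collection. Sgs3-Gal4 acts from mid third instar and spares early gland growth, while fkh-Gal4 gives more time to deplete stable proteins but is less specific. Another early option is GawB-derived hsp70-Gal4, which appears gland-specific if kept below 30°C (check with UAS-GFP at your rearing temperature). A stock combining driver and reporter saves weeks.

Cross about ten virgin driver females to five RNAi males at 25°C, flipping every day or two to prevent crowding. Set up the control RNAi and each UAS line without driver alongside. Select against balancers using Tubby or fluorescence, since Curly and Stubble can't be scored in larvae.

After five to six days, image glands from wandering larvae and white prepupae, scoring about 20 per genotype blind across three separate crosses. Normal animals expel their glue at pupariation, so retained GFP suggests a secretion defect, whereas little GFP beforehand suggests a production problem or younger larvae.

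Trust a phenotype when two hairpins agree and qPCR on dissected glands confirms knockdown. If nothing happens, try 29°C, or add UAS-Dicer-2 for long hairpins, before ruling the gene out.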